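Collecting a sample does not stop its chemistry. When plasma is repeatedly extracted and dried to profile a radiolabelled drug, one metabolite can disappear, probably by decaying into another. The product keeps the label, so good recovery of radioactivity gives false reassurance.

Sediment microbes can similarly keep converting labelled food into carbon dioxide inside stored vials, despite a poison meant to stop them. The reading then includes gas made on the shelf. Each measurement mixes what was collected with what arose afterwards.

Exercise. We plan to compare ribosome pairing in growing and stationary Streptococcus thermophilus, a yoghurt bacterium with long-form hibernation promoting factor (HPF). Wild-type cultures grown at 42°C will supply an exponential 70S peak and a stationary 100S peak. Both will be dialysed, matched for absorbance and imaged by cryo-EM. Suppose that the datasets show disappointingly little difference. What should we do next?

Solution. The material is sorted at one time and scored at another, leaving room for new forms to appear. Single ribosomes correspond to the metabolite or the uneaten food, and dimers to their products. This would be assembly, however, so no poison or enzyme inhibitor is an obvious cure. A ribosome holding a two-copy HPF probably travels at 70S and later binds a vacant partner. That would shrink the contrast, suggesting wrongly that the pairs are accidental or that growth phase is irrelevant.

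Exponential 70S material from Lactococcus lactis can show numerous authentic dimers after dialysis. The evidence covers only that species, so treat our fraction as a possible dimer source and check. Run it through a second gradient after dialysis; a new 100S peak would establish that dimers precede freezing. Examine pairs for a consistent 30S–30S interface, and count them by hand in both datasets, reporting the results as properties of the grids. For the dimer-free baseline, process an HPF deletion strain identically.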